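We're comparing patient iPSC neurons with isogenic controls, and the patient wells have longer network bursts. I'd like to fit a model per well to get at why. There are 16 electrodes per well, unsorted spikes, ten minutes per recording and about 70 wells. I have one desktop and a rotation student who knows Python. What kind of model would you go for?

I'd fit a noisy population rate model with recurrent excitation, synaptic depression and slow adaptation. It suits pooled, unsorted spikes and runs quickly in Numba.

- Free only four or five parameters, targeting burst duration, shape, spacing and firing rate.
- Run about 50,000 simulations and train one estimator with the sbi package, then reuse it for every well.
- Have the student recover known parameters from simulated wells first, since weaker adaptation and weaker depression can look alike.
- Compare genotypes within differentiation batches, as wells aren't independent biological replicates.

The fits will suggest mechanisms to test with drugs. If you need to separate specific currents, such as NMDA and slow potassium, move to a Brian2 network of about 100 neurons, at a much higher computing cost.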